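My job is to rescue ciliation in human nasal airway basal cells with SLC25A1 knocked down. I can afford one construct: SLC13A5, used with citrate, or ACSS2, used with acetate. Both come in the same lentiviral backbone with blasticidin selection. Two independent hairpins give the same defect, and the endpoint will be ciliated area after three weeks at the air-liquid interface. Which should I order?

An off-target hairpin is the usual fear, but agreement between two makes that unlikely.

What separates my options is that one refills the interrupted pathway, while the other makes its end product elsewhere. The second works only if the cell treats both supplies alike, and a metabolite's origin can govern which reactions get to use it.

Imported citrate would still pass through ACLY. Acetate would skip it. I could therefore choose ACSS2, see acetyl-CoA rise without cilia returning, and wrongly dismiss acetyl-CoA altogether.

My nasal cells may differ, but the best guide is tracheal and bronchial basal cells, where this bypass makes ciliation worse than knockdown alone. Separate pools are probably responsible, although too much ACSS2 may itself be damaging. Citrate gives a partial rescue, provided it has a way in, and these cells barely express the transporter.

I'll order SLC13A5 and grow the transduced knockdown cells with and without citrate, beside vector controls. I'll confirm that intracellular citrate rises, then score ciliated area and FOXJ1 mRNA, expecting improvement only where both transporter and citrate are present.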